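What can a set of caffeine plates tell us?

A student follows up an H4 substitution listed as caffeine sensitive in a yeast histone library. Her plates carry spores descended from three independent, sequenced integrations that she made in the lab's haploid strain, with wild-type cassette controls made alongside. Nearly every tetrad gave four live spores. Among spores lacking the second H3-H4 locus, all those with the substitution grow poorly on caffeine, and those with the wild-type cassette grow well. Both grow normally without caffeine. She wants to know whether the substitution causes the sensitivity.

Start from what produces a difference between two spots. As a bookkeeping approximation:

Observed difference = substitution effect + ploidy effect + other mutations + dosage and background effects + assay noise.

Replating one stock reduces only the last term. This is why a strain taken directly from a library supplies only a lead. It may have gained mutations, or doubled its genome while retaining its markers and ability to mate. Such a stock needs a ploidy check before crossing and a fresh haploid reconstruction before attribution.

Her plates, however, carry her own reconstructions. We can remove the unwanted terms in turn.

1. A diploidized parent crossed to a haploid produces a triploid. Three chromosome sets divide unevenly at meiosis, so many spores die whatever their histone genotype. Her tetrads are nearly all complete, which excludes that explanation.
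2. Plasmid copy number varies and can change a histone phenotype. Her alleles are integrated, so plasmid dosage contributes nothing.
3. Background and construction matter when they differ between mutant and control. She made both in the same host by the same route, so these are matched.
4. An accidental mutation is unlikely to arise in three separate integrants, and an unlinked one would separate from the allele in meiosis. Her sensitivity recurs and stays with the allele.
5. A generally sick strain would also grow poorly on the plain plate. Hers grow normally there, so the defect depends on caffeine.

The substitution is the remaining explanation, and the ordinary comparison is valid. She should score mutant and control at matching dilutions and incubation times, show both plates, and report that the substitution causes caffeine sensitivity in this background. Another round of strain construction is unnecessary.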